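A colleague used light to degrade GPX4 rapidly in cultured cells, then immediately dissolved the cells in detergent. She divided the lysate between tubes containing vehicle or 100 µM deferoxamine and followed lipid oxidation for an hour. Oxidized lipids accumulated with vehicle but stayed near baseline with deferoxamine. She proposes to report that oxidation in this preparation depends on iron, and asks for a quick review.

Her interpretation is reasonable. Deferoxamine can mislead after acute GPX4 loss in intact cells, where membranes limit its access to internal iron despite hours of pretreatment. That setting calls for a permeable chelator such as 100 µM 2,2′-bipyridyl, with a direct comparison of the two because experience differs among labs.

Here, detergent removed the barrier before the chelator was added. Deferoxamine can reach the available iron, so there is no reason to replace it. She should go ahead and report that the inhibition supports iron-dependent lipid oxidation in the lysate.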